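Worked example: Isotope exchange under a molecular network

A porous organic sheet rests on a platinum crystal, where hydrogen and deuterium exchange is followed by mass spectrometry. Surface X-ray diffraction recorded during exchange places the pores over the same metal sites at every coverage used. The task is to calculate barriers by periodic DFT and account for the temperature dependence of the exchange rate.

The diffraction data locate the sheet while the reaction is running. Separate sliding and laterally pinned calculations are needed when a weakly bound film's position is unknown, but here measurement has settled it, and one pathway suffices. Build the cell at the measured alignment and retain it, allowing the film height, adsorbates and upper metal layers to relax. Find the barriers with nudged elastic bands, including entry and escape through the pores. Then solve a single kinetic model and compare its apparent activation energy with the measured value.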